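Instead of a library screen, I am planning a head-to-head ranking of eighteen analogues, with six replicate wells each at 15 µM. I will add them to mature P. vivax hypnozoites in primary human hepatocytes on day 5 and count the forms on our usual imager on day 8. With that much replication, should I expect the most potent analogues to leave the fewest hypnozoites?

Not reliably. Hypnozoite counts often climb back at doses that harm hepatocytes, so a potent but toxic analogue could rank last, and six replicates would only repeat the distortion. Toxicity can also lower counts and flatter a weak analogue. I need host nuclei counts from every well. Any analogue losing about 20% or more against vehicle stays unranked and gets a dilution series, whatever its parasite count. That precaution may rescue few of them. I will base the ranking on reproducible inhibition at doses that leave the nuclei intact.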